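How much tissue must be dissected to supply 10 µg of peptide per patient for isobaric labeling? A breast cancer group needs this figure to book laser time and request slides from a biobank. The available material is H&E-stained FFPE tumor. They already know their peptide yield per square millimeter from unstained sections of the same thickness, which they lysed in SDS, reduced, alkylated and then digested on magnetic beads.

Peptide mass equals dissected area A times the unstained yield per area y times the relative recovery r from stained tissue. The required area is therefore

A = 10 µg / (y × r).

Using the existing yield assumes r = 1. However, dye enters the lysate with the protein, and adding DTT and iodoacetamide there can push r down to about 0.2, probably because of eosin. The group could then need five times the tissue.

Since the loss depends on treating the crude lysate, purification must come first. Extract without either reagent, add 200 µg of SP3 beads and 2.5 volumes of acetonitrile, and shake for 10 minutes. Give two 70% ethanol washes and one acetonitrile wash. Then resuspend in ammonium bicarbonate, reduce, alkylate and digest. Now r approaches one, and A is roughly 10 µg / y.

This behavior is unconfirmed outside brain. Before requesting slides, measure r fluorometrically on equal stained and unstained areas. Identification counts cannot supply it, because equal peptide loading cancels the yield difference.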